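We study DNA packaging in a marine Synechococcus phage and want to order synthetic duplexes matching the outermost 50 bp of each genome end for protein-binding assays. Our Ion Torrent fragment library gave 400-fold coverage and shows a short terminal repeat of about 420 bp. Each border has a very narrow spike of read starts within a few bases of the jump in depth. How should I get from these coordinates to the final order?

Hold the order until you have read both ends directly. In these libraries, a narrow spike can lie some 75 bp inside the real terminus, in which case your 50 bp duplex would contain none of the intended sequence. The jump in depth offers no independent support, because underrepresented terminal DNA displaces both signals together.

Design two primers inside the repeat, each pointing outward and lying 150–250 bp from its spike. Use them for run-off Sanger sequencing on DNA from purified particles, and follow the traces well beyond the spikes. Where one repeat copy ends, the signal falls to about half and the polymerase adds an untemplated A. Take the base before that A as the terminus. Do this on both sides, since an exact match at one says little about the other. Then recalculate the repeat and design your duplexes.

Meanwhile, record the coordinates as approximate and 420 bp as a likely minimum. Do not simply slide the designs outward by 75 bp. That figure is thinly supported, and your offset could be zero or larger.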